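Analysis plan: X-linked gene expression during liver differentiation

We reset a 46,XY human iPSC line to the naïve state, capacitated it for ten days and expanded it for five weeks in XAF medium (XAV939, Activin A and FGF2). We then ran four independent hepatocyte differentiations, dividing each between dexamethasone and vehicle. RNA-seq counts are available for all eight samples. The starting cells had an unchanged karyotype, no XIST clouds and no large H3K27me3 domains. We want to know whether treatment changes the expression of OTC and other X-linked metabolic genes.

**Suitability of the cells.** Expansion medium matters for X dosage when female cells have just regained an inactive X through resetting and capacitation. That silencing can erode faster in XAF than in E8, and loss of XIST clouds and H3K27me3 domains is the warning sign. This line is 46,XY, so it has no inactive X to lose. The absence of both marks is normal, and we will use the XAF-expanded material as planned.

**Quality checks.** We will inspect library depth, mapping rates, sample clustering and hepatocyte marker expression. Genes with very low counts will be removed before testing.

**Model.** We will analyse raw counts in DESeq2 with the design `~ differentiation + treatment`, which compares each treated sample with its matched control. X-linked genes will be normalised and tested together with autosomal genes.

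**Reporting.** We will give log2 fold changes, standard errors and Benjamini–Hochberg adjusted p-values, using a threshold of 0.05. Conclusions will apply to this line. Because resetting erases most imprints in either sex, we will make no claims that require intact imprinting.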